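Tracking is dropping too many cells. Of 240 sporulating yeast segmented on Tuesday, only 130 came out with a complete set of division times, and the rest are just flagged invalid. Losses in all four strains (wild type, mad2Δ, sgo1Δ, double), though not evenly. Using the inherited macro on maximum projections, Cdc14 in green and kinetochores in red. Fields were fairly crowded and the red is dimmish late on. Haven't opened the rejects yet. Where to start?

Start by opening about 20 rejects, five per strain, with the masks and tracks overlaid, and note the first frame where each goes wrong. My bet is crowding, but a quick tally will separate these causes:

1. If outlines merge or jump between neighbours, tracking is failing. Correct any drift, split touching cells with a watershed, and limit movement to about one cell radius per frame.
2. If the red spots vanish late, detection is failing. Try bleach correction, a per-cell threshold and bridging gaps of one or two frames.
3. If the track looks fine, check what the macro calls invalid. It may reject simultaneous or reordered events. In meiosis I, mad2Δ cells often release Cdc14 before the kinetochores split in two, so suspect this if mad2Δ and the double lose the most, and keep those cells. Abnormal sgo1Δ segregation could also trip it. Have it export each event separately, with a reason for any flag.
4. If the cell never divides or the movie ends first, keep it as nondividing or unfinished.

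Check the original stacks where spots seem to merge, since projection hides separation in z. If the red is beyond rescue, score the two Cdc14 releases by hand, which is manageable for 240 cells. The first release may come ahead of anaphase I in the mad2Δ strains, so report it as release time, and use bulk Rec8 loss for anaphase I in future movies.

Hold off comparing strains using the 130, because uneven losses could be removing your phenotype. Rerun all four with the same settings, check a few accepted cells too, and load about half the density next time.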